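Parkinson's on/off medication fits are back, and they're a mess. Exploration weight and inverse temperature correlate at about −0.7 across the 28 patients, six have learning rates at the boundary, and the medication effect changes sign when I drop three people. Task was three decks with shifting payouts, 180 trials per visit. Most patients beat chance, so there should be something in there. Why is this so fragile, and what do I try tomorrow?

Most likely, 180 trials can't pin down each patient's parameters separately. Patients can beat chance while many parameter combinations fit equally well, letting a few extreme estimates decide the medication effect.

Tomorrow, first simulate 28 patients with plausible parameters on your actual schedules and refit them. If the mess reappears, estimation is the problem and the first two fixes apply. Clean recovery points to the third.

- Individual fits are probably too unconstrained. Fit both visits in one hierarchical model with weakly informative priors and a within-patient medication effect, initially on one parameter at a time.
- The parameters may trade off by construction. If inverse temperature multiplies the bonus, the data mainly constrain their product, so give value and uncertainty separate weights.
- The model may miss what some patients do. Plot choices for the six boundary cases and three influential patients. Learning rates near one suggest win-stay, lose-shift, while those near zero suggest guessing or sticking. Add stickiness if it's missing, then a lapse rate if needed.

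Once the fits are stable, check for repetition beyond the last choice, which can mimic uncertainty avoidance and distort the medication effect. If it's there with rewards controlled for, try a decaying choice trace, with medication effects on its weight and update rate if you can recover them.

Keep all 28 unless they fail an independent exclusion rule. If recovery stays poor, fall back on a mixed logistic regression of staying on previous payout, medication and their interaction, adjusting for visit order. The effect may simply be small, so report its interval and leave the current sign uninterpreted.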